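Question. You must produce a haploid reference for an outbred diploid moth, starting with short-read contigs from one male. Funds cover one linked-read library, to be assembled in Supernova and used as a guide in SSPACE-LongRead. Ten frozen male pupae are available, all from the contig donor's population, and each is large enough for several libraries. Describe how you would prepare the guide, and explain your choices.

Model answer. Rearrangements between populations can mislead scaffolding, but these animals share one source. The important choice is how many versions of each locus the guide will contain. A template can contribute sequence as well as arrangement, and when it offers several versions of a region, they can be entered as different regions.

Versions could multiply at two points here. A megabubbles export would include both haplotypes of phased regions, and combining pupae would probably add further redundancy. In a weevil, such a guide can leave most complete BUSCOs falsely duplicated although the contigs are nearly free of duplicates. The extent in this moth is unknown, but the likely error is an oversized reference with too many genes.

I would therefore extract from one pupa, export its assembly in pseudohap2 style, and select one pseudo-haplotype. Since an outbred animal's divergent alleles may still assemble separately, I would run BUSCO, map the reads back to find regions at half depth, and compare length with a k-mer estimate from that pupa, omitting scaffolds shorter than 250 bp. Evidence of extra allelic copies would call for Purge Haplotigs and another round of checks. Finally, I would scaffold and compare BUSCO duplication in the output with that in each input, which should show whether the joining has added copies.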